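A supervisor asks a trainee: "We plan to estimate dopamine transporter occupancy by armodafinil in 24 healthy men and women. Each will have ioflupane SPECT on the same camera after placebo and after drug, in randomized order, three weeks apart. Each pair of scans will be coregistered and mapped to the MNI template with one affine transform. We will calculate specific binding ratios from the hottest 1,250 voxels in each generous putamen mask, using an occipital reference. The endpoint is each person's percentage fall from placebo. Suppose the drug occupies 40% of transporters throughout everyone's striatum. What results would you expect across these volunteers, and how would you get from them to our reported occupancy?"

If 40% of transporters are occupied, specific binding falls to 60% of placebo. Taking the ratio as putamen minus occipital, divided by occipital, a person starting at 2.0 should fall to 1.2, and one starting at 3.0 to 1.8. Age and sex will affect the baseline, but both people give 40%.

I wonder whether the fixed voxel count spoils that. Putamen sizes differ, and SPECT blurring dilutes the signal by different amounts in different people. However, each pair shares one transform and one camera, and uniform occupancy scales the specific signal without changing its shape. Each person's recovery factor therefore cancels in the percentage fall, as does any effect of template scaling.

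Choosing the hottest voxels also selects positive noise, which matters relatively more on drug and could make me underestimate occupancy. Assuming 2 mm voxels, though, I am averaging 10 mL, roughly the size of the blurred putamen, and 60% of the specific signal still leaves strong contrast. Anatomy should dominate the selection. Even an illustrative upward bias of 0.05 on placebo and 0.08 on drug would turn my first example into 2.05 and 1.28, a fall of about 38%. That would barely change the interpretation.

The occipital cortex has negligible dopamine transporter binding, so the drug should not appreciably displace my reference. Three weeks is ample for both armodafinil and iodine-123 to disappear, and randomization balances order effects.

What remains is ordinary measurement scatter. If I guess 10% test-retest variation in the ratio between scans, individual estimates would have a standard deviation near six percentage points, with most between about 30% and 50%. Across 24 people, the 95% confidence interval would be about 2.5 points either side of the mean. That spread would not imply real differences in occupancy.

I expect results clustered around 40%, with little risk of material bias. I would proceed as planned, calculate 100 × (1 − drug ratio/placebo ratio) for each person, and report the mean with its confidence interval.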